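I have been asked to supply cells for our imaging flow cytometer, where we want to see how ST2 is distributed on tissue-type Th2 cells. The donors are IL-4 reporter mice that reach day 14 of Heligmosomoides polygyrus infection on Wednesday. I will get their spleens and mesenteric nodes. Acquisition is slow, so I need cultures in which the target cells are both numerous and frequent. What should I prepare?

My habit would be to coat a plate, set up Th2 polarization and add IL-33. But the worms have already done the priming, and what these cells lack is a tissue cue. Anti-CD3/CD28 would give me GATA3+ cells with little ST2. Even with IL-33 present, I would have a smaller fraction and fewer target cells than without the antibodies. The mechanism is unknown, but the decision is clear: I will leave them out. Worm antigen also gives ST2-negative cells, so it is no alternative.

On Wednesday I will isolate total CD4+ cells. Sorting for ST2 would discard cells that can acquire it later.

I will suspend them at 0.5 million/mL in RPMI 1640 with 10% FBS, 2 mM glutamine and 100 U/mL penicillin/streptomycin, then put 1.2 mL into each well of an uncoated 12-well plate. Arginine stays at its normal 1.1 mM or so, because withdrawal hampers development.

That same day I will add human IL-2 to 100 U/mL and mouse IL-33 to 25 ng/mL. I need neither IL-4 nor anti-IFN-γ. If I want more cells, I can include IL-25 and TSLP at 25 ng/mL each, but it must be both. Less is known about that product, so I would image it separately.

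I will also prepare an IL-2-only well and a control given three days of anti-CD3/CD28.

On Monday, day five, roughly half the IL-4-expressing cells should carry ST2. The reporter alone cannot establish identity, so I will multiply each live count by the GATA3+ST2+FOXP3− fraction and compare conditions. I will also look for increased CCR8, a KLRG1+ subset and amphiregulin in the supernatant, which should be essentially absent with IL-2 alone.

My figure legends will say "tissue-resident-like," since these cells have less CCR8 than real tissue Th2 cells and have not been shown to establish residence.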